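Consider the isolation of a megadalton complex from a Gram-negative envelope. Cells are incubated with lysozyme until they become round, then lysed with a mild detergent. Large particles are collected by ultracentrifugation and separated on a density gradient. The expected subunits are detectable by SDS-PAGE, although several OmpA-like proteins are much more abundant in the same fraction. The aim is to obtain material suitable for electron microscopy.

**1. Why might another gradient fail?**
Rounded cells can retain peptidoglycan fragments. These probably bundle OmpA-like proteins into particles that sediment and band with the target.

**2. What should change?**
Use detergent first, clarify, and collect a high-speed pellet, where the wall is accessible. Digest the resuspended material with lysozyme (0.5 mg/mL) and EDTA (5 mM) at 37 °C for 15 minutes, keeping detergent present. Pellet again to leave released proteins behind.

**3. How would you check the benefit?**
It is not established across species, so try both orders on divided cells. Look for contaminants moving into the second supernatant.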